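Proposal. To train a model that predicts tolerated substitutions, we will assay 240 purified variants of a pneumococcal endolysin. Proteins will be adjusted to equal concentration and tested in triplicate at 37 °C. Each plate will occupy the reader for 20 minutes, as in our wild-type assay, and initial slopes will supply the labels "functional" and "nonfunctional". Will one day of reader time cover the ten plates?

Review. Most readers will worry about uneven expression, but equalising the purified proteins disposes of that. My concern is that the booking assumes compromised samples will keep pace with a normal one. Where they merely start late, an early verdict records total failure. In certain mutant mice, the implantation signal LIF seems useless on the usual day, yet works a day later, once the uterus has caught up.

Your variants risk the same premature verdict. Initial slopes would mark late starters as nonfunctional, and the model would learn that the protein tolerates fewer substitutions than it does. Triplicates would simply repeat the error.

Lysis by these enzymes can be sigmoidal. An impaired variant may lag for over an hour, then lyse rapidly and kill about as well as wild type. Budget at least three hours per plate, which means 30 reader hours, with slack for unfinished curves. That duration rests on one enzyme's mutants, so shorten it only after seeing your slowest variant finish. Put wild type and enzyme-free cells on every plate, correct for control decay, and fit the completed curves. Give the model lag and maximal rate as separate targets, labelling flat traces with the time and dose tested.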